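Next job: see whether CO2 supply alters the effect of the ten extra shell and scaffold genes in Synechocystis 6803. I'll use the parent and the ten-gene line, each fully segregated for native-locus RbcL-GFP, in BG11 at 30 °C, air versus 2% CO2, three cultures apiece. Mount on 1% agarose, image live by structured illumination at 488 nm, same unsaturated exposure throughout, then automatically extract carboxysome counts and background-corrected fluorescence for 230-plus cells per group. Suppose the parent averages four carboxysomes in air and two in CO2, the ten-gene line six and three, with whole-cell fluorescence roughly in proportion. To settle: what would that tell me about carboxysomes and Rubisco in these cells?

I picture a cell lifted from 2% CO2 onto agarose. Within minutes it senses less carbon and starts adjusting transport and transcription. But doubling its carboxysomes requires hours of synthesis and assembly, so if I image each pad promptly, it still shows the complement it grew with.

Could the GFP tag change how much RbcL it makes? Possibly, but both strains carry the same fusion at the native locus, with no untagged copies. The tag would have to affect one strain about 50% more to create this difference, which seems unlikely, especially with separately counted puncta agreeing. Faster growth in CO2 leaves slightly more GFP immature, but maturation in roughly an hour or less, against doubling in eight or more, cannot halve the signal.

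I would conclude that the extra genes give about 1.5 times as many carboxysomes and as much Rubisco per cell under either gas, while high CO2 halves both in either strain. The absolute gain is two carboxysomes in air and one in CO2, but the proportional effect is unchanged, so carbon regulation persists. Rubisco per carboxysome appears roughly constant, suggesting more compartments with similar loading. Whether they fix more carbon needs an activity measurement.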